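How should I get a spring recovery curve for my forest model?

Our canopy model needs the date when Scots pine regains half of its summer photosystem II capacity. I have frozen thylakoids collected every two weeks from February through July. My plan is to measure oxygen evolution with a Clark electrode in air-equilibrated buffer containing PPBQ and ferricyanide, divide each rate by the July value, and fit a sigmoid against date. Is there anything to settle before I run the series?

A curve from that assay would make the winter loss look too deep and could put the halfway date too late. Pine thylakoids take up oxygen in the light even with your acceptors present. Uptake can be two to three times stronger in early spring, so dividing by July will not cancel it. Summer traces may bend downward within a minute, while spring traces can be negative despite working PSII. Dark subtraction cannot remove a reaction that needs light.

Remove the oxygen that feeds it, in the same way for every date:

1. Calibrate the electrode and add 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol at 10–12 °C, with 250 µM PPBQ (phenyl-p-benzoquinone) and 500 µM ferricyanide. Your thawed membranes need no uncoupler.
2. Close the chamber and pass nitrogen through a needle until the reading is zero.
3. In darkness, add thylakoids containing 50 µg of chlorophyll. **Keep bubbling until the reading returns to zero**, usually 8–10 seconds. Otherwise, oxygen introduced with the sample will supply the uptake.
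4. Turn off the gas, seal without trapping bubbles, and promptly give 60 seconds of light.
5. Fit an early straight section, since newly made oxygen can restart consumption. Multiply the drift-corrected slope (nmol/mL/min) by the volume (mL) and by 60, then divide by chlorophyll (µg). This gives µmol O₂ per mg chlorophyll per hour. Record the 60-second yield too, and label both as net values.

Purging has had only limited testing, so run matched aliquots in air across your season. Lower or reversed traces there point to oxygen-dependent interference. Do not expect a DCMU control to be flat in air, because uptake can continue after water oxidation stops.

Then normalize the purged rates to the purged July rate, fit your curve, and read off the halfway date.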